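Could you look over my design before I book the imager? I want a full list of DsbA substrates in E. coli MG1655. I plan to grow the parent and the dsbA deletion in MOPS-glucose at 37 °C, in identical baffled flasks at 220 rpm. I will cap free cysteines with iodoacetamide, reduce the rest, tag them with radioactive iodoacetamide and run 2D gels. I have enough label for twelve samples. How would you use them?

Use half on oxygen-limited cultures, giving two strains, two conditions and three replicates. In baffled flasks, some substrates form disulfides without DsbA, probably through air oxidation, and can look nearly normal in the mutant. Identical flasks do not prevent this.

1. Grow both strains in 15 mL screw-cap tubes, filled to the brim and sealed, alongside your flasks.
2. Try a starting OD600 of 0.01–0.02 without shaking. These settings are untested, so follow growth in spare tubes.
3. At OD600 0.4, or sooner if growth is flattening, uncap and immediately pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Leave on ice for at least 20 minutes, then label as planned.
4. Scale label and stain to EF-Tu, GapA, AhpC and GroEL, since total label itself falls in the mutant.
5. Within each condition, divide the parent's label per protein by the mutant's. Pursue reproducible ratios of 1.5 or more.

Mutant OmpA should lose much more label in tubes than in flasks. If it does not, look for bubbles, oxidants in the medium or oxidation during handling. Hits confined to tubes may not need DsbA in air.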